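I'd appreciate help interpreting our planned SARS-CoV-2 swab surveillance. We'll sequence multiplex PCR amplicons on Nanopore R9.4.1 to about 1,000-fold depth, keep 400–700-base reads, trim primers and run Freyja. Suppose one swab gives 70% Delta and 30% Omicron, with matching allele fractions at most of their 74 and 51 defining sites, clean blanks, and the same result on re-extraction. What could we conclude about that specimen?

Freyja responds to allele fractions among amplified molecules, so I ask what could produce these without two lineages being present. Nanopore errors, typically a few percent per site, would not create a coordinated 30% signal across dozens of defining positions. A single recombinant would give blocks of nearly pure Delta or Omicron alleles, rather than intermediate fractions throughout.

Could the second lineage have come from elsewhere? Barcode misassignment is far too small at this depth, and sporadic laboratory carryover is unlikely to spare the blanks and recur at the same fraction after re-extraction. Contamination of the original tube would reproduce, however, so although it is less likely than dual infection, these data cannot exclude it.

I also doubt that the proportions are exact, because primer-site mutations can favour one lineage. Agreement across many amplicons suggests that this bias is modest.

I would conclude that the specimen contains both Delta and Omicron RNA, at roughly 70:30, most plausibly from coinfection. An independently collected swab would confirm that the mixture came from the patient. The result does not establish that both viruses were infectious or which arrived first.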